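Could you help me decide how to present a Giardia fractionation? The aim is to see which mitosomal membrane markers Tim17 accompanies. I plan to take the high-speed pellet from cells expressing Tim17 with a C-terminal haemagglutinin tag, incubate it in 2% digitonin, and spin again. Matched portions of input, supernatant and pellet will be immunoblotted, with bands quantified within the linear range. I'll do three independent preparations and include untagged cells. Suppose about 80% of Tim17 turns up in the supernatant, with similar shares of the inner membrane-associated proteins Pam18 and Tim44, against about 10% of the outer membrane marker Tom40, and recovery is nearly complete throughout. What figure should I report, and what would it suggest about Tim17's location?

I start with what the blot measures, which is the share of tagged protein that no longer sediments after digitonin treatment. Untagged cells check the identity of the band, while matched portions, linear detection and nearly complete recovery rule out selective loss as the source of the split. A gap between 80% and 10% is far too large for ordinary loading error.

Next I ask whether everything simply dissolved. At 2%, digitonin can solubilise both membranes of an organelle, so I would not assume that it peels away one of them. Tom40 staying in the pellet shows that the treatment does distinguish these markers, although that could reflect the poor solubility of the Tom40 complex as much as the behaviour of the whole outer membrane. If Tim17 shared Tom40's resistant environment, I would expect it in the pellet, and most of it is not there.

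I also wonder what I would see if tagged Tim17 were somewhere else. The high-speed pellet contains endoplasmic reticulum and other vesicles, and protein in those could be extracted too. Most of the tagged protein would have to be mistargeted to account for this result. That seems less likely than normal targeting of a Tim17 family member with a small tag, but the extraction cannot exclude it. This limits how strongly I would word the location, without changing which markers Tim17 accompanies.

I would report that about 80% of recovered Tim17-HA was solubilised, calculated as supernatant divided by supernatant plus pellet. I would show the blots beside the three individual values and their mean for each protein, with recovery against input. My wording would be that Tim17 co-fractionates with Pam18 and Tim44 rather than Tom40, consistent with an inner mitosomal membrane location. Proving that location, membrane insertion or a shared complex would need separate evidence.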